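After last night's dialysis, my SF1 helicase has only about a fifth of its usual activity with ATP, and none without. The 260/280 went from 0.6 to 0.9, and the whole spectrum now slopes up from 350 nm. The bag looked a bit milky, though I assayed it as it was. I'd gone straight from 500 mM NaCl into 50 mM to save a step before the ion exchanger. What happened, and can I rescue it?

Your helicase has most likely aggregated in the low salt. The milkiness and sloping baseline are light scattering, which also inflates 260 more than 280, so the new ratio needn't mean nucleic acid contamination. The remaining activity still needs ATP, so some enzyme has probably survived.

Spin it at about 20,000 g for 15 minutes at 4 °C and keep both fractions. Rescan the supernatant, where the baseline should flatten and the ratio return towards 0.6. Run both fractions on a gel and measure activity per milligram of soluble protein. If that is normal, you've only lost yield. Bring the supernatant to about 300 mM NaCl to prevent further loss.

Gently resuspend the pellet in cold buffer with 500 mM NaCl, 10% glycerol and 1 mM DTT, leave it for an hour and spin again. Low-salt precipitates often redissolve, but gel filter and assay this material before pooling it. If it stays insoluble, a fresh prep is a better bet than refolding.

Next time, keep it in high salt and dilute to about 150 to 200 mM just before loading, or mix in line, so it spends only minutes there. Test a few small aliquots first to find the lowest salt it tolerates. If it won't bind the exchanger at that level, try heparin, which usually holds helicases at higher salt.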